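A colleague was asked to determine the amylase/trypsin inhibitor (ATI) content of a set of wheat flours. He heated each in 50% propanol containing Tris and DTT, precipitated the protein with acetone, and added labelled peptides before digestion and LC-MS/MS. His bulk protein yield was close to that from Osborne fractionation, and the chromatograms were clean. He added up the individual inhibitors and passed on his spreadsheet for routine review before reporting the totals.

Using the extraction that dissolves the most protein is customary, but it does not ensure good ATI recovery. ATIs account for just a few percent of flour protein, so a substantial loss hardly moves the bulk yield. They are salt-soluble, and mild ammonium bicarbonate can be expected to give a higher sum. His most doubtful values are those for the dimeric inhibitors 0.19 and 0.53 and the amylase/subtilisin inhibitor WASI. CM2, CM16 and CM17 are unlikely to have benefited from the harsher treatment. His standards handle ion suppression but leave extraction, precipitation and digestion losses uncorrected.

He should repeat the work in this order.

1. Extract 50 mg of each flour for 30 minutes at room temperature in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, and do this twice.
2. Combine both supernatants and take them to dryness under vacuum.
3. Dissolve the dried extract in matching volumes of 1-propanol and pH 8.5 Tris, and add the labelled peptides.
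4. Reduce, alkylate and dry it, then digest with trypsin overnight and run the LC-MS/MS.
5. Verify peptide specificity by hand, as wheat databases are redundant. With absolute calibration, 0.19 equals moles of shared peptide minus moles of a 0.53-specific peptide. Relative measurements need a unique peptide for each.
6. Convert to mg/g by multiplying whole-extract nanomoles by kDa and dividing by flour milligrams. Give ATI per total protein too if protein contents differ.

Because the evidence across laboratories is inconsistent, he should also put replicates of representative flours through both procedures and compare each ATI. Testing the acetone supernatant and re-extracting the residue will help locate any loss, whose cause is unsettled. Durum flour will help expose misidentification, since it has little or no 0.19, CM1, CM17 or WCI.

Meanwhile, his existing totals should be marked as probably low. No general factor is available to repair them.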